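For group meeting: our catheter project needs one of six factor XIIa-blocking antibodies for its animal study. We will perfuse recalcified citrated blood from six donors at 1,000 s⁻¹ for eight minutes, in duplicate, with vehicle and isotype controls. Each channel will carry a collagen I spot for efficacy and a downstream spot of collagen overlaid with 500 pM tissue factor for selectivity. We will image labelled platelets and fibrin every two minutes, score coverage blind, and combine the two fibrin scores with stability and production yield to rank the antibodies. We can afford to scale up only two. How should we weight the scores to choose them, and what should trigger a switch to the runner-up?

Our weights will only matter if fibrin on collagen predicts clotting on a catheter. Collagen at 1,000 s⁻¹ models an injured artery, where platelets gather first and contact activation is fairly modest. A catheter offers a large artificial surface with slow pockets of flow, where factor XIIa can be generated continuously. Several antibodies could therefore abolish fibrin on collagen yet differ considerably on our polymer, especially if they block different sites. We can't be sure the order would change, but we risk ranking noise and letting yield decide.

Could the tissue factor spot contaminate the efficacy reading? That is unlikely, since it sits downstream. Before using that spot to exclude anything, we should ask what a known factor XIIa inhibitor does to it. Textbook reasoning suggests very little, and only experimental data, still sparse, point the other way. Under fast flow, blocking factor XIIa can strip more fibrin from collagen with tissue factor than from plain collagen, where little forms anyway. Demanding preserved fibrin could therefore discard our best antibodies. Not every laboratory finds this, so we will include corn trypsin inhibitor for each donor and adjust the tissue factor coating if it has no effect.

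Once that control shows dependence, we will put the ranking weight on absolute fibrin reduction on the tissue factor spot, with collagen as supporting evidence. Stability, yield and selectivity in a separate protease panel will be pass or fail, and the best two that pass get scaled up. Since neither spot is a catheter, we will switch to the runner-up if the leader fails to delay clotting on our polymer, or if its scaled batch misses those requirements.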